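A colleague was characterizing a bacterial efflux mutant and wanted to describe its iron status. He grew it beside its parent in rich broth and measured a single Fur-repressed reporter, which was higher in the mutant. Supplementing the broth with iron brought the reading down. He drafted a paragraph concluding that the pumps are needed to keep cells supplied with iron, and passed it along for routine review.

The missing pumps matter, because efflux defects can trigger Cpx envelope stress signaling. In LB-grown *V. cholerae* efflux mutants, CpxR elevates *hutA* without other Fur targets following. His rescue settles nothing, since iron, like loss of siderophore synthesis, also quiets that response.

He should check which regulators control his reporter, then compare several Fur-regulated operons across parent, mutant and their *cpxR* deletions. His paragraph gains support if several remain elevated without CpxR. If only one rises, and only with CpxR present, he should credit Cpx.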